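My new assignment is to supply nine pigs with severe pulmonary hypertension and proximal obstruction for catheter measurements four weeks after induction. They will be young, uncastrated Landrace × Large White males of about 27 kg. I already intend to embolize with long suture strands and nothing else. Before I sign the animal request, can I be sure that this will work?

I can rely on the method in these pigs, though I can't promise that each will survive. Silk and fibrin plug the large pulmonary arteries, and the blockage is still there four weeks after the final session. Mean pulmonary artery pressure reaches about 50 mmHg, with reduced cardiac output and right ventricular ejection fraction. My animals and endpoint match the conditions where this holds, so adding a drug or ligation as insurance is unnecessary.

Death during induction is the main risk to my numbers. Even with careful stopping, I should expect to lose about one in four, so nine survivors means starting with twelve.

This will be my procedure:

1. I'll cut size 0 silk into 15 cm lengths, anticipating 15–30 for each session.
2. I'll ventilate the anesthetized pig with room air and hold it at normocapnia.
3. Using saline in a 10 mL syringe, I'll flush one strand at a time through a sheath in the pulmonary artery.
4. I'll treat the left lung in week one, the right in week two and the left again in week three, always leaving the right cranial lobe artery clear.
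5. I'll end the first session when mean pulmonary pressure passes 40 mmHg, the second when it passes 45, and the third when it passes 50.
6. I'll end any session early if cardiac output falls, mean systemic pressure goes under 60 mmHg or the angiogram shows complete occlusion, however few strands have gone in.

For the first two or three pigs, I'll count strands and take angiograms and pressures before and after every session, then again four weeks after the third. That will confirm that, in my hands, the proximal arteries stay blocked and resting pressure climbs toward 50 mmHg.

I'm requesting twelve pigs and going ahead with silk as the only insult.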